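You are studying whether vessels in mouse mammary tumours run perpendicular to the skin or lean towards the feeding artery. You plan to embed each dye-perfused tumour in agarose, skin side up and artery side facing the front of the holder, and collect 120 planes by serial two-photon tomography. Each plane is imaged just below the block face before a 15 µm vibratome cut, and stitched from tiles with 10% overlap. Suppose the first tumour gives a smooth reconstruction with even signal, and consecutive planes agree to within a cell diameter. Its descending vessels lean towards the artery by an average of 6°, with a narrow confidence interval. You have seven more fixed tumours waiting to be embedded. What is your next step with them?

Let us turn the angle into distances. Your 120 planes span about 1.8 mm, and a 6° lean amounts to roughly 190 µm sideways over that depth. That is only 1.6 µm per plane, far below a cell diameter, so the agreement between consecutive planes cannot tell us whether the displacement is biological.

The tumour is first perfused and fixed. Patchy filling could select certain vessels, but the even signal argues against it, and uniform shrinkage would preserve angles. It then settles in agarose, perhaps slightly tilted, which is harmless provided you measure against the reconstructed skin surface.

Next it is imaged and cut. Because imaging precedes each cut, wrinkled or lost sections never enter the data. Random stitching errors would produce seams or jitter, and would hardly give a consistent lean.

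Between planes, though, the block travels to the blade, rises and returns. If that cycle adds a small, constant sideways offset, stacking the images turns vertical vessels into smoothly leaning ones. A horizontal skin surface would stay horizontal, so measuring against it would not remove this shear. Every vessel would share the error, giving a narrow confidence interval. With the artery always facing forwards, seven more tumours could faithfully repeat it.

We can separate these explanations at embedding. Turn a tumour halfway round, keeping the skin up, and a real lean turns with the artery, while an instrumental lean still points to the front of the holder.

I would embed four of the seven with the artery facing the back and three facing the front, assigned at random, and image a reversed one first with unchanged settings. Treating each tumour as one observation, average the two groups' mean leans towards the artery to estimate the biology, and take half their difference as the instrument's contribution. I am confident this separates them, but I would not yet call the 6° real.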